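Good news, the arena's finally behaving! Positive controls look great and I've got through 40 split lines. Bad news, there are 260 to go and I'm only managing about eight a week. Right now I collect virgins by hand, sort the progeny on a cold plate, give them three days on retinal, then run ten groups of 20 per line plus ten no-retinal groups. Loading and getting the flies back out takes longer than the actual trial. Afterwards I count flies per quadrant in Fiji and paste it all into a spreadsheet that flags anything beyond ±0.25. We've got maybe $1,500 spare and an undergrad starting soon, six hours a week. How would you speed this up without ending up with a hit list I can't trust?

I'd switch to a two-stage screen, since most of your effort goes into replicating negatives. Run four retinal-fed groups per line and save the no-retinal groups for retests. That cuts 20 loads to four, so 25 to 30 lines a week is plausible if the crosses keep up. Include retinal-fed empty-split controls with the same effector and a positive control every day.

Have the spreadsheet flag differences from that empty-split mean instead of from zero. These controls can be attracted to red light, and if yours scored +0.2, say, neutral lines would often pass +0.25 while an aversive line at zero went unnoticed. Neither no-retinal groups nor ordinary empty GAL4 replaces them. Rescore your 40 finished lines too, provisionally if no controls ran alongside.

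Before switching, check the design against those rescored lines by repeatedly drawing four groups at random and seeing how often you recover your hits. Start with a lenient cutoff, around 0.15 from the control mean, and go to six groups if you miss too many. Retest candidates from fresh crosses, blinded, with your full ten plus ten design. Call hits on those new data alone, against empty-split controls, with false discovery correction.

Virgins will be the next bottleneck. Take them all from the effector stock, expanded in bottles, and use split males. A heat-shock hid Y chromosome removes most of the collecting, but crossing it in takes a few generations, so ask around for a ready-made version. Homozygous splits need no balancer sorting, and anything you do sort can go straight onto retinal in test-sized groups. Keep the three days, since waiting costs no labor.

Spend the money on spare arena inserts or lids, a loading funnel and a vacuum trap for removing flies, then a second arena if there's enough left. Replace the counting with a Fiji batch macro that subtracts background, thresholds and exports quadrant counts, checked against videos you've already scored. The undergrad is best used on crosses, retinal vials and sorting, which keeps the testing in one pair of hands.

Finally, put about ten random negatives through the full retest to check that the first pass isn't routinely losing real effects.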